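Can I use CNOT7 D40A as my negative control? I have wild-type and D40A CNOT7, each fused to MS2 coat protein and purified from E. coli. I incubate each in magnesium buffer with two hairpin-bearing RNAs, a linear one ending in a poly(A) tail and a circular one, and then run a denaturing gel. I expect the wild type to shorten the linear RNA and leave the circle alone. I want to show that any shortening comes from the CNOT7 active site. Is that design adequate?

It is, and D40A is the right control for that claim.

You may have heard warnings about this mutant. They apply to tethering in mammalian cells, where inactive CNOT7 still lowers protein output and where even a circle can be strongly repressed by CNOT7. Recruitment of other cellular factors is a possible explanation. In that setting, neither the mutant nor the lack of a tail guarantees a negative result.

You are mixing bacterially produced, purified protein with RNA in buffer and reading RNA length. No mammalian partners or translation machinery are present, so the ordinary enzymology applies. The wild type should trim the exposed tail, the mutant should not, and a closed circle offers neither of them a 3′ end.

Run it as follows.

1. Purify both proteins in the same way, and match their concentrations on a stained protein gel.
2. Check the starting RNAs by electrophoresis. Nicked circles have ends and could confuse the interpretation.
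3. Set up wild-type, D40A and no-protein reactions with identical RNA, magnesium and temperature.
4. Withdraw samples at time zero and at several later points, and quench them with EDTA and formamide.
5. Resolve them next to a tailless version of the linear RNA, which marks where complete deadenylation should end.
6. Estimate the rate from the early time points as the nucleotides lost from the main band divided by elapsed time. For the circle, divide the intact band's intensity by its starting value.

Progressive shortening toward the tailless marker with the wild type alone supports your conclusion. A gel shift showing that both fusions bind the hairpins will confirm that the mutant reaches its target. If D40A also degrades the RNA, or if either preparation destroys the circle while buffer alone does not, suspect a contaminating nuclease and purify further.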